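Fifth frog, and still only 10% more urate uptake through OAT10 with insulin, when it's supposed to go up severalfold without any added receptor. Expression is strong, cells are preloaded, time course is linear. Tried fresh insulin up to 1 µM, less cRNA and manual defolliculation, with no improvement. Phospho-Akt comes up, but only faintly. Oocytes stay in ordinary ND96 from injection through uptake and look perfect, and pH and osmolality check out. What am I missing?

My best bet is the potassium in your ND96. Removing it strengthens the oocyte's own insulin response, and even 2 mM can hide a severalfold effect. That would also fit your faint phospho-Akt.

Split one frog's oocytes between ND96 and ND96 with NaCl replacing KCl, during insulin treatment and uptake only. Rinse well and start with 30 minutes of pretreatment. Run each with and without insulin, include water-injected controls, and blot phospho-Akt and total Akt. Basal uptake can shift too, so compare absolute increases as well as fold changes. Report the buffer, since zero potassium is unphysiological.

The other candidate is weak endogenous receptor activation, so add a 100 nM IGF-1 group, since oocytes respond to it more readily. If only IGF-1 works, receptor sensitivity is the likely limit. If neither change helps, try another frog supplier or coexpress the human insulin receptor.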